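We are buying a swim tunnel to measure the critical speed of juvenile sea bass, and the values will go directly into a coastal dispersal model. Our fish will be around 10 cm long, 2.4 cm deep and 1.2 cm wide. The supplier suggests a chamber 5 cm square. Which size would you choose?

Choose a larger one. Your fish's cross-section, π × depth × width / 4, is about 2.3 cm², or 9% of that chamber. Although this passes the traditional 10% rule, it lowers critical speed in juvenile grass carp by almost a quarter relative to 2%, even with the tail clear. The usual correction wins back only about a fifth of that. Sea bass may respond similarly. Accept a compact chamber, trying under 5% first, only after validating it against one at 2%. Dividing body area by 0.02 gives 115 cm², so order an 11 cm square, 60 cm long, with flow straighteners.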